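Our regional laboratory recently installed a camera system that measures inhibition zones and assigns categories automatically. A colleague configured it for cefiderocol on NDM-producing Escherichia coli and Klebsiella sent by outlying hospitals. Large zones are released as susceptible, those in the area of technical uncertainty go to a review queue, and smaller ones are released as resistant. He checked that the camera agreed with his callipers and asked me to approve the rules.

Send the smaller zones to the queue as well, and settle every queued result by iron-depleted broth microdilution before release. Only clearly susceptible zones should pass automatically. The broth result decides the rest, with ≤2 mg/L counting as susceptible, subject to current breakpoints.

Agreement with callipers shows that the camera measures accurately, but the error arises on the plate. NDM-producing Enterobacterales that are susceptible to cefiderocol can give zones beneath the uncertain range, and a camera records these faithfully. Automatic resistant reports should stay disabled unless a local comparison with microdilution supports them.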